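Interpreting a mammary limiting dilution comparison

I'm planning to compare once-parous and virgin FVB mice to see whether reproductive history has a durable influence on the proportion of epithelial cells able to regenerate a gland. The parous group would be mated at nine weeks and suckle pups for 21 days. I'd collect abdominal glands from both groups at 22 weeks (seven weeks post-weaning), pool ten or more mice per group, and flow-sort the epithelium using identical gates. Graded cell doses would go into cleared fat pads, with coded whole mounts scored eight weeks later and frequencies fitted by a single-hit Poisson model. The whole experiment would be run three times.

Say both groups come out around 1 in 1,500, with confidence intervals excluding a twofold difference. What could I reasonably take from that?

Limiting dilution estimates the fraction of injected cells that can regenerate a gland under transplant conditions, which matches your question about proportions. Digestion, sorting and imperfect engraftment mean that 1 in 1,500 probably understates the true fraction, but both groups go through the same steps, so the comparison remains informative.

The timing also suits a question about durable change. Mating at nine weeks, followed by about three weeks each of pregnancy and suckling, puts weaning near 15 weeks. Seven weeks later, involution is complete, and you are comparing resting glands of the same age. Large pools average over individual and oestrous cycle differences, coded scoring guards against bias, and three independent runs let you see whether the result repeats.

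The confidence intervals are what make the similarity meaningful. An interval for the parous-to-virgin ratio lying within 0.5 to 2 is positive evidence against a halving or doubling, although a shift of, say, 20–30% could still fit the data. The estimate is per epithelial cell, so the total per gland would also depend on how much epithelium each contains.

You could reasonably conclude that one pregnancy begun at nine weeks, with full lactation, leaves the proportion of transplantable, gland-regenerating epithelial cells in FVB mice similar to that in virgins, with no change as large as twofold persisting seven weeks after weaning.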